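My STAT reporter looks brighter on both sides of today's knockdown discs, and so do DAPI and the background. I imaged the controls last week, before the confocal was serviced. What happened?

The service most likely changed the confocal's laser output, alignment or detector response, or reset your settings. Your knockdown wouldn't be expected to brighten DAPI and the background too.

Compare the files' metadata for laser power, gain, offset, pinhole, dwell time and bit depth, then reimage last week's control slide. If it is brighter too, it's the microscope. If it looks the same, suspect fixation, staining or mounting of the new batch.

Don't compare raw intensities between the sessions or try to correct them with DAPI. Reimage both genotypes in one sitting, ideally from a fresh parallel preparation, with settings that avoid saturation. Then compare each side, background subtracted, with the matching region of controls. If today's images aren't saturated, the ratio of knockdown side to untargeted side gives a rough check meanwhile. It can exaggerate the knockdown, though, because Stat92E or dome RNAi in wing discs can raise the ligand Upd and so increase signalling on the untargeted side.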